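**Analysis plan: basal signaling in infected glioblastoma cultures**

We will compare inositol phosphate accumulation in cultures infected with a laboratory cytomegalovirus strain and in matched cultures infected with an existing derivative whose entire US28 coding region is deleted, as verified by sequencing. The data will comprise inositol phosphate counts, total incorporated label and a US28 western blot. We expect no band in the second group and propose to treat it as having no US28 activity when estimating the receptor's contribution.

The second group will be treated as having zero US28 activity, as proposed. An absent band would be insufficient if the gene were present and its expression only reduced. Under a block of viral DNA replication, for example, infected glioblastoma cells lose detectable US28 while retaining most of its inositol phosphate signal. Here the coding region is gone, so no receptor can be made, and the interpretation does not depend on the sensitivity of the blot.

For each culture, we will divide inositol phosphate counts by total incorporated label. Both groups will be assayed side by side under the same treatment. Counts in the deletion group will be regarded as background from sources other than US28, and the blot will serve as a check on sample identity.

No calibration of signal against protein is required, because the design includes no partly reduced condition. We will confirm that the parental infection signals above the deletion group and report the difference between their means, with its confidence interval, as the US28-dependent signal.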